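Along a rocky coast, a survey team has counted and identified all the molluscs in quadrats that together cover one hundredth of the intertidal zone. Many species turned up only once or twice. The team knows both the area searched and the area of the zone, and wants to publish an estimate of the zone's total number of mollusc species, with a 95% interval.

Each species present is either detected or missed, so the observed count s is approximately binomial. For n individuals with logseries abundances, solve s = α ln(1 + n/α) and put ω = aα/n. Searching area a out of A detects a fraction p = ln(1 + a/ω)/ln(1 + A/ω), giving the total S = s/p.

Because ω is also estimated, invert the joint information matrix for S and ω. Writing U = S − s, x = a/(a + ω) and X = A/(A + ω), this yields approximately

Var(S) = U + (U/α − X + x)² × α/(s/α − x).

Use S ± 1.96√Var(S), assuming the logseries holds throughout. Fisher's limiting variance, α ln 2, contains no detection fraction, and here the true standard error is three to five times what it implies.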